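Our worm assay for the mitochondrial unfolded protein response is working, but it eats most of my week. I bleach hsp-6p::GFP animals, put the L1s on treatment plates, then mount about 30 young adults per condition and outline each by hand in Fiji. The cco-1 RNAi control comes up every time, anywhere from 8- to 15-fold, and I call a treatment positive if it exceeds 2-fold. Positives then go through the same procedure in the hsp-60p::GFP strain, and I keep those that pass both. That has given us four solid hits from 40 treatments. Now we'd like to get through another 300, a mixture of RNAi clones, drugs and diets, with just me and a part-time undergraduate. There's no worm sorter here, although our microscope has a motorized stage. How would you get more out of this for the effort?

Stop mounting and outlining for the first pass. With a control that bright, you can score plates blind from 0 to 3 under a fluorescence dissecting scope and quantify only those that look above background. First check that this recovers your four hits among some known negatives, since twofold is easy to miss by eye.

If it misses any, or you lack that scope, use the motorized stage. Wash 30 to 50 worms per condition into a black, clear-bottom 96-well plate, rinse away bacteria, add 5 to 10 mM levamisole and tile at 2x or 4x with fixed, unsaturated exposure. Have Fiji or CellProfiler segment on brightfield, since thresholding GFP loses dim worms. Background-subtracted GFP per total worm area saves separating touching animals.

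Run about 50 treatments per bleach, in duplicate on 24-well agar, with cco-1 and matched vector, solvent or diet controls. The undergraduate can handle plates and imaging. Note developmental delay and rescore those wells a day later, because real mitochondrial hits often grow slowly.

At your current rate, expect about 30 hits to repeat independently. I'd also stop requiring hsp-60p::GFP, which is weaker and can reject real positives. Testing atfs-1 dependence tells you more, with qPCR of endogenous hsp-6 for your favorites.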